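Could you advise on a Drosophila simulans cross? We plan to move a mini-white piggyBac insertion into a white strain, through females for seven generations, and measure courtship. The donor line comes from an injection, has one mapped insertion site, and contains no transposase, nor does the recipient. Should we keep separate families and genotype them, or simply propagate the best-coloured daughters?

People usually ask whether the element will jump, but without transposase it should stay put. Consider instead that you would be selecting on the strength of a tag whose copies nobody has counted. Mapping one site doesn't exclude another, and when copies segregate, a strong one can be retained while a weak one disappears.

If your mapped insertion gives the fainter eye, you could end up studying courtship in flies that lack it. This is only a suspicion for your line. In melanogaster, though, jeb[k05644] separates into a correct orange line and an incorrect red one, both homozygous lethal.

Keep the families. Compare daughters of the same age each generation, and start a family from every shade, however weak. Once the mothers have bred, amplify across the mapped junction. A transposon-internal band without the junction band would reveal an insertion elsewhere. Continue junction-positive families until they give one shade, then retest. Excluding a copy of similar colour would take a copy-number assay.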